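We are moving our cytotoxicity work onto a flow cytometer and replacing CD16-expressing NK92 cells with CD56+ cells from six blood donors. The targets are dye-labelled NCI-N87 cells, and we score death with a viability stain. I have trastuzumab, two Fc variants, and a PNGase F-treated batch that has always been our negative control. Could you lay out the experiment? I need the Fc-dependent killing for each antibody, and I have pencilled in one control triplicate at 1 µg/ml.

Subtracting that triplicate could understate high-dose killing by up to about 40% and make your low-dose results negative. Donor cells can be far more sensitive than NK92 cells, whichever instrument counts the dead targets. With them, deglycosylated trastuzumab can kill along a curve lying roughly 200-fold to the right of the parent's, so it needs a full titration.

1. Rest the CD56+ cells overnight. Incubate about five per target for three hours, then collect both floating and attached cells.
2. Within each donor, run all four antibodies in tenfold steps from 0.0001 to 1,000 ng/ml. Drop uninformative low doses after a pilot.
3. Include targets alone and targets with effectors but no antibody. The second condition is your baseline. To test Fc independence, add F(ab')2 or CD16 blockade, along with antibody-treated targets without effectors.
4. Gate on labelled targets. Calculate specific death as 100 × (sample % dead − targets-alone % dead)/(100 − targets-alone % dead).
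5. Subtract the baseline's specific death from every curve, including that of the PNGase F batch.
6. Fit four-parameter logistic curves. Confirm that the parent has two plateaus and that the treated batch falls to baseline at low doses.
7. Compare log EC50 differences and ratios of maximum killing within donors. For a curve that never levels off, report top-dose killing and the concentration shift at equal killing.
8. Describe the treated batch as silent only at doses where it matches baseline. If it kills, check its purity, since about 0.5% undigested antibody could explain such a shift. Many weak Fc contacts acting together might also explain it, although that is unproven.

These rough sizes come from limited evidence, so let your pilot establish them for NCI-N87. Keep the NK92 assay available too, because donor cells may hide small improvements in your variants.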